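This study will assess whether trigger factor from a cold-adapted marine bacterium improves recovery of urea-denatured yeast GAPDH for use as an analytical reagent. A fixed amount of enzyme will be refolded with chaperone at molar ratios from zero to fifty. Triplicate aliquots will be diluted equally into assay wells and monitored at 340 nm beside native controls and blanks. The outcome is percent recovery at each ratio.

Recovery will be calculated as 100 × (S − B)/(N − B), where S and N are the steepest sustained linear slopes for equal amounts of refolded and native enzyme, and B is the blank slope. Wells will be read with excess substrate until acceleration has clearly ended, provisionally for 60 minutes. Initial rates could increasingly underestimate recovery at higher ratios, because rebinding can keep nearly folded subunits from assembling for ten minutes or more. As this is unconfirmed for these proteins, we will check whether lags lengthen with chaperone concentration.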